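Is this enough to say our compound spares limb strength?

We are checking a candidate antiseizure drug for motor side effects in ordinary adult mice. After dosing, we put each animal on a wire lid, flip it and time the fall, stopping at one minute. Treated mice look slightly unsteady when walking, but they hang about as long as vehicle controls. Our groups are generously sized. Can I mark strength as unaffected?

Not yet. Lids let impaired animals compensate by parking in one spot, anchored by hind paws and tail. Adding mice cannot fix that. Compare movement time, paw hooking and tail wrapping on video.

Next, give three one-minute trials on a cushioned setup with a single 3 mm rod between posts. Time the falls and record who pulls their hindquarters up and moves along, crediting escape to a post as success. Failure may involve coordination as well as force. This advice rests on one mutant line, so check that your drug's timing effects match the footage.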